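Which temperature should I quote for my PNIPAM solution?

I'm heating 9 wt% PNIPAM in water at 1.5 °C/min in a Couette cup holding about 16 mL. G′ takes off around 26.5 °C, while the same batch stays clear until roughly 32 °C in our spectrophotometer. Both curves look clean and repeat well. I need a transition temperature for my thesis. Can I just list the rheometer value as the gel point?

Best answer: That rise can signal pre-gel association, ahead of both gelling and clouding, so call it an onset. Its temperature also needs checking, since repeatable runs can share a bias. Quick heating in a cup can make it read low, conceivably because the sensor is still catching up with the solution. Reports conflict, so see which way yours moves. Try 1, 0.5 and 0.2 °C/min with a new loading each time, and quote the value only once slowing stops changing it. Put a thermocouple in the solution to verify the display.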